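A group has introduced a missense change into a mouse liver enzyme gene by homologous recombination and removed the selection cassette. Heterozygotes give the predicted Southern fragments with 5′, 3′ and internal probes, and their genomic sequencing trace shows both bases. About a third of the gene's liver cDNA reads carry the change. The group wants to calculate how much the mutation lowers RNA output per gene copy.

Suppose a cell has n normal copies and m mutant copies, with each mutant copy yielding e times the normal amount of RNA. The mutant read fraction is f = me/(me + n), so

e = (n/m) × f/(1 − f).

With f = 1/3, clean replacement gives e = 0.5. However, targeting can create a tandem duplication that keeps a normal copy beside the mutant one. Then n/m = 2 and e = 1, and the apparent defect vanishes.

The existing checks do not supply n. A duplication extending beyond the restriction sites preserves fragment sizes, and the untargeted chromosome contributes a normal band and base in either case.

Measure it by digital PCR on genomic DNA, using a target beside the mutation that both versions share:

n + m = 2 × (target/reference in carrier) ÷ (target/reference in wild type).

Two copies support e = 0.5. Three require confirming the 2:1 ratio with allele-specific probes and mapping the locus by genome sequencing before attributing anything to the mutation. Alternatively, homozygotes lacking the normal sequence would establish that n = 1 in heterozygotes.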